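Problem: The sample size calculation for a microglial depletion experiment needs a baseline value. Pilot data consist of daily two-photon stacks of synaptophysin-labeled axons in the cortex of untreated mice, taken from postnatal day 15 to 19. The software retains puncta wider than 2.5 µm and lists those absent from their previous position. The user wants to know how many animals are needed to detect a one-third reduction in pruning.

The detail that matters is the full day between images of such young terminals. Their puncta can shift, split or merge in minutes, so an empty position need not mean pruning. The size cutoff offers little protection: expect something like a tenth of large puncta to move within a few minutes. The baseline will be inflated, probably most on the first days, and a real reduction in pruning would be diluted by relocations, leaving the experiment underpowered.

To fix this, base the calculation on net density change. Remove the large-only filter, recount identical volumes with constant settings, and reject sessions affected by bone growth or altered brightness. Calculate density as count/volume and change as 100 × (later density − earlier density)/earlier density. Inspect each field, average within mice, and use the between-mouse standard deviation with a newly chosen target difference. This endpoint combines gain and loss.

Reserve tracking for movies with 30-second spacing, lasting up to 30 minutes. The size of the daily error is unknown, so record some pilot movies to check mobility.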